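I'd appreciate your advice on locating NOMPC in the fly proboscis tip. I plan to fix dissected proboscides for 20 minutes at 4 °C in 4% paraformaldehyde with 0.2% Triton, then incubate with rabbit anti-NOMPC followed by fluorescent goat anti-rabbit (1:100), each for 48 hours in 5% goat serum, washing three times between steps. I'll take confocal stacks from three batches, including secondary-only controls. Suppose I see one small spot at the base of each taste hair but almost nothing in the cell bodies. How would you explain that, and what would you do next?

Your microscope will record both bound secondary antibody and anything that fluoresces by itself. Hair sockets are autofluorescent and can trap antibody, so they could give regularly spaced spots with no NOMPC present. However, those signals would also appear in your secondary-only samples at the same settings, often as rings or collars. If those controls are dark, this explanation is largely excluded.

The primary antibody could instead bind something else at the hair base, which secondary-only controls cannot test. But it would have to pick out one small structure per hair, just where NOMPC is expected. Each taste hair has a single mechanosensory neuron whose dendrite ends at the base, while the taste dendrites continue up the shaft. Cross-reactivity remains possible, but that match in number and position makes it the less likely reading.

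Dim cell bodies could reflect poor penetration through the cuticle. Dissection, Triton during fixation and two-day incubations make complete exclusion unlikely, and the pattern needs no such explanation. A channel concentrated in a tiny sensory ending can be bright there and barely detectable in the cell body that makes it.

I would interpret the spots as NOMPC concentrated at the dendritic tip of each hair's mechanosensory neuron, where bending of the hair delivers force. Next, repeat the stain in flies expressing membrane GFP under a nompC driver, and look for each spot at the end of a single labelled dendrite. Detecting the GFP with an antibody will also show whether antibodies reach the cell bodies. Alongside this, stain nompC null tissue, using pharate adults if survival is poor, or a neuronal knockdown. The spots should disappear or weaken. Recording deflection-evoked spikes in mutants and controls would then test whether the channel is needed for the touch response.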